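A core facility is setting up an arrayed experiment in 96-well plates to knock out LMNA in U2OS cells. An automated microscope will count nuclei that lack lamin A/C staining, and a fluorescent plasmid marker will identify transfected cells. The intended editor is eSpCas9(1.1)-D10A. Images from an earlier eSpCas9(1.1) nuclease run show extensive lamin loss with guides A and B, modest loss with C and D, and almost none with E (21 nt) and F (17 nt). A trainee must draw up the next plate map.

Question 1. Which guides deserve wells, and why?

Answer. All six do, provided each has a suitably placed partner. Choosing only A and B assumes that nuclease activity predicts paired nicking, yet a poor cutter can belong to the best D10A pair. That applies to long and short spacers such as E and F too. D10A relies on HNH alone, so a guide that supports RuvC cutting poorly may still be useful. Help from a strong partner is also possible, and the cause remains unresolved. Reading knockout with a microscope changes none of this.

Question 2. How should the plates be arranged and scored?

Answer. Use eSpCas9(1.1)-D10A throughout, because it is the final editor. Assign a well to every pair that targets opposite strands in PAM-out orientation within about 100 bp, trying each guide with multiple partners where positions allow. Add a non-targeting well and a nickase well for each guide alone, all with the same total DNA. Single-guide wells should show little knockout and cannot reveal which guide is best. Perform three independent transfections.

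Image the marker around day 3, passage as needed, and stain around day 10. Calculate (fraction of lamin-negative nuclei − that fraction in the non-targeting well) / fraction of marker-positive cells on day 3.

Question 3. What would justify rejecting E or F, and how is the winner chosen?

Answer. Rejection is justified only when every pair containing that guide falls clearly behind, allowing for replicate variation. This may happen, because rescue has been seen at only a few targets and is not assured, particularly if both partners are inactive.

Retest the top pairs and sequence amplicons that include both nick sites. Expect mostly deletions, which may bridge close nicks or gather at one of two distant nicks. Choose the strongest reproducible pair, preferring fewer predicted off-targets in a tie. If the whole plate is weak, test ordinary or Sniper D10A before designing new spacers.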